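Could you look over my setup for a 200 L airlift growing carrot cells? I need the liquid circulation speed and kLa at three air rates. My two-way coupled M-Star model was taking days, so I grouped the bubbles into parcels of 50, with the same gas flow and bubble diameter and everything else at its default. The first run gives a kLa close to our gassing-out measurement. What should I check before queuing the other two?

Most people would check kLa and carry on, but it barely moves even when circulation is badly wrong. A parcel of N bubbles pushes with N^n times one bubble's force, and M-Star has defaulted to n = 0.5. Your 50 bubbles then push like seven, roughly halving the liquid speed.

Look up this third-law coupling exponent in your version and set it to 1, which should restore the velocity at your scale. Compare velocity, holdup and kLa separately with one individually tracked run. In industrial vessels, watch for instability at that setting.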